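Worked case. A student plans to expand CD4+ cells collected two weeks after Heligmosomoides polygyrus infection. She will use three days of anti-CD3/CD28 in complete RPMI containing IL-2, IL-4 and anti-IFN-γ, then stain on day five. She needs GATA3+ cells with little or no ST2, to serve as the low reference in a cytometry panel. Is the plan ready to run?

The plan reapplies a priming stimulus to cells primed in the animal, which can keep such cells from acquiring a later phenotype. In this model, IL-2 plus IL-33 alone produces ST2+, tissue-resident-like Th2 cells, while anti-CD3/CD28 depresses their proportion and total by a mechanism not yet identified. Anyone seeking those cells should omit the antibodies.

The suppression is a loss only when ST2+ cells are the intended product, though, and this student wants the opposite. Standard polarization of infection-primed cells expands a GATA3+ population with almost no ST2, which is exactly her specification. The plan is ready. She should keep the anti-CD3/CD28, use the polarizing medium as written, and stain on day five.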